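"The peptide does nothing" is the easy misreading when resting sensory neurons ignore a peptide that frees sodium channels from their anchors. Once the neurons are sensitized, it reduces conductance, probably because anchoring then protects additional surface channels.

Zebrafish larvae on a muscle-wasting steroid can likewise show intact fibres. Warm them to provoke swimming and fibres detach, probably because the weakened muscle is finally loaded. In each case, the groups separate only under demand, so sampling more resting subjects is unlikely to help.

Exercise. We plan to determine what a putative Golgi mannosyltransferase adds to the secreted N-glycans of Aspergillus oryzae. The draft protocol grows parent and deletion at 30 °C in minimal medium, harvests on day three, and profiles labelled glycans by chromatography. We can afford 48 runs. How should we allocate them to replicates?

Solution. Putting 24 into each strain would stake everything on one basal state. Replication sharpens a difference only where the conditions let it arise. These cultures may be our resting larvae, with the enzyme idle in the parent, and we could spend the budget on a precise but misleading negative.

There is a nearby precedent. A. fumigatus displays Och1-dependent glycans in Sabouraud broth but none detectably in minimal medium, probably through regulation of the gene. Another species may need something else, so pilot before replicating.

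Spend twelve runs on three media: minimal, Sabouraud and another complex medium without yeast extract. From a single batch of each, profile parent, deletion, a constitutive complement and an uninoculated blank. Commit the remaining runs to independent cultures and blanks wherever the parent shows enzyme-dependent peaks, keeping minimal medium for comparison. If only the complement shows extra peaks, the enzyme is functional, and those runs are better spent on further media.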